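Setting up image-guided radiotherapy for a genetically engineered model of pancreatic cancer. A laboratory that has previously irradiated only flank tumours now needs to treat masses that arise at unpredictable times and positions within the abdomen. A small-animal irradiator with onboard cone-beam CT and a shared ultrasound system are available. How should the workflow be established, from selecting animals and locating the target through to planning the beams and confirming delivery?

I would use ultrasound to find and enrol tumours, then contrast-enhanced cone-beam CT to target each fraction, since plain CT barely separates pancreas from bowel.

- Commission first. Have a physicist verify small-field dose with film and targeting with a ball-bearing phantom, aiming for 0.5 mm.
- Palpate weekly from about eight weeks in KPC mice, scanning anything suspicious. Randomise as tumours reach 4 to 6 mm, excluding mice with ascites, jaundice or obvious metastases.
- Image warmed mice under 1.5 to 2% isoflurane. Intraperitoneal iohexol just before each scan outlines the mass. Pilot about 1 mL at 30 to 75 mg iodine/mL and cross-check against ultrasound.
- Alternatively, give intravenous Fenestra LC 24 hours ahead. This costlier liver agent slowly accumulates in KPC tumours, and one dose can cover five daily fractions. Confirm uptake in a few of your mice, and include dim regions when contouring, since enhancement is patchy.
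- Contour tumour, stomach, bowel, kidneys and cord, adding about 2 mm around the tumour for breathing and setup. Use an arc, or fixed beams if they spare the kidneys better.
- Pilot 5 Gy daily for five days in three to five mice, since bowel limits the dose.
- Confirm delivery with portal images, if available, and gamma-H2AX staining in separate mice 30 to 60 minutes after one fraction.

Weigh daily during treatment and repeat ultrasound twice weekly, giving controls identical anaesthesia and imaging. If borders remain unclear, implant a fiducial or accept wider fields at a lower dose. Recheck position before every fraction, because stomach filling moves the pancreas.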